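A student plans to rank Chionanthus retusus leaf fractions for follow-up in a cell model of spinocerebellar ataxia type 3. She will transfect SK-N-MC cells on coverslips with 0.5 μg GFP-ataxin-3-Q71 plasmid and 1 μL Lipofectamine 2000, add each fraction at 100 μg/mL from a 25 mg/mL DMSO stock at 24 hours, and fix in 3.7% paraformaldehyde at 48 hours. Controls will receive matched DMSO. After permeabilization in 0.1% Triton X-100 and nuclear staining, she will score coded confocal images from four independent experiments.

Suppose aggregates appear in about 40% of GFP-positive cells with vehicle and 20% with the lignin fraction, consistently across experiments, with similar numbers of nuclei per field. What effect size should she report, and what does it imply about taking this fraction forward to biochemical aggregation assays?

My first thought is whether the fraction could change transfection, since cells receiving less plasmid would aggregate less. But it arrives 24 hours after the DNA, when uptake is largely complete and expression is established, and she scores only GFP-positive cells. A small effect on late delivery is unlikely to halve that proportion. Reduced protein abundance during treatment remains possible, though that would be an activity to investigate in follow-up.

I then ask what this kind of assay was built around. It usually tests defined, soluble compounds, and assumes that they contribute no fluorescence or particles of their own. A lignin fraction need not meet those assumptions, because it can fluoresce and form colloids. Fluorescent specks would tend to add apparent aggregates, which is the wrong direction. Diffuse fluorescence could make untransfected cells look positive, but turning 40% into 20% would require as many false positives as true ones. After washing, fixation and permeabilization, I would expect residual fluorescence to be dim beside overexpressed GFP. A treated, untransfected coverslip imaged at the same settings would confirm that cheaply.

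Could aggregate-bearing cells simply be dying? She would have to lose about 60% of them selectively. Similar nuclear counts cannot strictly exclude that if few cells are transfected, but they argue against substantial toxicity, and the 0.4% DMSO is matched. Nothing here points to such selective killing.

I would report a 20 percentage point reduction in aggregate-bearing GFP-positive cells, equivalent to a 50% relative reduction or a ratio of 0.5, at 100 μg/mL for 24 hours, with a confidence interval from the four experiments. That justifies taking the fraction forward. The biochemical assays can then establish whether insoluble ataxin-3 falls relative to total protein and whether the fraction inhibits assembly directly, which the images alone do not show.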